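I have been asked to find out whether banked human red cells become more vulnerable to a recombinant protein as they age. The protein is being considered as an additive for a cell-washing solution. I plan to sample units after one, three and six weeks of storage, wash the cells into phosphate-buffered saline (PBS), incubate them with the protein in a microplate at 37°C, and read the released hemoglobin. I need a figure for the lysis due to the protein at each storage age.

I should put two baselines on every plate, PBS alone and PBS with bovine serum albumin (BSA), and compare them afresh at each storage age. One microplate assay is reported to show noticeable lysis of fresh human red cells in plain PBS, with less implied when BSA is present. Banked cells may behave differently, so I need to look. If my additive suppresses background while lysing some cells itself, subtracting PBS would shrink or erase its effect. Simply switching to BSA is no safer, because albumin might mask handling damage that a harmless additive leaves exposed.

For each age, I will do the following.

1. I will start with 5 × 10^7 cells in 100 µL and 1 µM additive, for 1.5 h at 37°C. These conditions are workable, although the BSA control has no demonstrated advantage over PBS alone.
2. I will match BSA to the additive's molarity and buffer, since there is no accepted concentration, and include time-zero and full-lysis wells.
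3. I will add a function-disrupting mutant or competing ligand if we have one. Any ligand also goes into the baseline wells, and a partly active mutant cannot be my zero.
4. If all the negative controls are high, I will examine the buffer, cells and plates first. If PBS and BSA agree near time zero, either will do.
5. If PBS exceeds BSA, I will repeat the plate with triplicate wells of an unrelated inert protein at the additive's concentration. If it lowers background as far as BSA does, the protein control becomes zero. Otherwise I will report against both baselines.

A reading clearly above both counts as lysis. Where the baseline stays unsettled, a reading at or below PBS counts only if lysis climbs with dose or drops specifically with a mutant or inhibitor. I will reserve enough cells for a repeat plate at every age and settle each age's zero before drawing a storage trend.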